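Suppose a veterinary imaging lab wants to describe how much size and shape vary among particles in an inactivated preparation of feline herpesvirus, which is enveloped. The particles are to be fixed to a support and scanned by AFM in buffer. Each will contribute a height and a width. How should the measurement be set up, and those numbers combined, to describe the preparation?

A hasty result would credit the virus with dimensions that partly belong to its support. Some enveloped viruses are taller and more numerous on poly-L-lysine/glutaraldehyde mica than on EDC/NHS-activated carboxyl/methyl gold.

1. For a spheroid of height H and tip-corrected half-height width D, shape is H/D.
2. Equating its volume, πD²H/6, to a sphere's gives the diameter (D²H)^(1/3).
3. Shrinking both dimensions equally leaves H/D unchanged, so matching shapes cannot establish matching sizes.
4. Volume correction undoes only flattening at constant volume. Some exosomes remain about half the diameter on gold after it, so it cannot be presumed to rescue virus measurements.

The support must therefore be settled first. Treat fresh-cleaved mica successively with 100–200 µL of 0.01% (w/v) poly-L-lysine, 100–200 µL of 0.2% glutaraldehyde and 50–100 µL of sample, allowing 30 minutes each and rinsing with pH 7.2 PBS. Scan in PBS within 24 hours.

Use this mica, reporting the spread of diameters as estimated suspension size and the spread of H/D as shape when attached.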